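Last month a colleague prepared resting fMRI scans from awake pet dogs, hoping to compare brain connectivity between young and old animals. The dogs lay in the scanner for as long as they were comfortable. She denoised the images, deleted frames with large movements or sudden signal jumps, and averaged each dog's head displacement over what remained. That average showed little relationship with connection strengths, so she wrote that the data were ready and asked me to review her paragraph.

The paragraph is premature. Her average omits the deleted frames, so a dog that lost half its scan can look calm yet have noisy or biased connectivity. She should also correlate every connection, across dogs, with the number of frames deleted and the proportion retained. For each of the three measures, she should shuffle values among dogs to build a null distribution of correlations, aiming for the conventional overlap of over 95% with the observed distribution. If any fails, she should revisit denoising or exclusions and recheck before comparing ages.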